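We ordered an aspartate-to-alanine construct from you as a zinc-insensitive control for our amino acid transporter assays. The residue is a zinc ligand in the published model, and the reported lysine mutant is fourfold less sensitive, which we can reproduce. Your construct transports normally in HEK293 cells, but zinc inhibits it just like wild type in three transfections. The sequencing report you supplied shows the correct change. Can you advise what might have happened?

Most likely the construct is fine, and this aspartate isn't an essential zinc ligand. The model may have misplaced it. Alanine removes the group that would bind zinc, whereas lysine also adds a positive charge and bulk that could weaken inhibition fourfold from outside the site. Some sites tolerate losing a real ligand, so check for a zinc-bound structure before ruling out the contact. Either way, unfortunately, the alanine mutant won't serve as your insensitive control.

A plasmid mix-up is much less likely, and sequencing the prep you transfected would settle it.

For a replacement, try alanine at the other proposed ligands, histidines or cysteines first, and combine two if needed. Compare full zinc curves with wild type, looking for normal transport and at least a tenfold shift. Meanwhile, the lysine mutant can serve as a partially resistant control, ideally at about twice the wild-type IC50, where the difference should be clearest.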